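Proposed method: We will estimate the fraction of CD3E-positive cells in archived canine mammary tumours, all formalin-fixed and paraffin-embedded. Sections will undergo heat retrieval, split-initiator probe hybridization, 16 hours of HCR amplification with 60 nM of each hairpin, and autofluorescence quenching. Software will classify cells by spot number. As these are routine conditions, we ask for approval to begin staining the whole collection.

Review: The method pairs a high dose of amplifying reagent with a long reaction, and then accepts each spot as a detection. That pairing gives rare, target-independent events many chances to occur, and counting software cannot tell how a spot arose.

Hairpins used this way can produce nonspecific signal in human paraffin tissue, probably by binding to it or polymerizing spontaneously. Whether canine tumours behave alike needs checking. If they do, T cell fractions will read high, and poorly infiltrated tumours may be classed as infiltrated. The quencher is aimed at the tissue's own glow and should not be relied on here.

Please add a pilot that tunes hairpin concentration before committing the collection. Retain the 16 hours for brightness, but try 6 nM per hairpin, which is said to curb nonspecific amplification and supports cell classification in human lung. The support is slim, so set it against 20 and 60 nM on consecutive sections. A no-probe control at each level should show how many false calls to expect. Proceed with the lowest concentration that preserves detection in a known T cell-rich area.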